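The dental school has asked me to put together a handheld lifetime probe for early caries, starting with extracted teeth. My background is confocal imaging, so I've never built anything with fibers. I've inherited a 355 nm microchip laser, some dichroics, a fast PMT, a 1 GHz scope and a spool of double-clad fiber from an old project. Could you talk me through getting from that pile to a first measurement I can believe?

Start by measuring a known dye on the bench without the fiber, then add the fiber, then teeth, so each step tests one thing. Enclose the beam and wear 355 nm goggles. Reflect the laser off a dichroic toward the sample, and send the returning light through a UV-blocking filter and a roughly 450 nm bandpass to the PMT. Trigger from a photodiode, terminate in 50 ohms and average a few hundred shots at 5 GS/s or more.

Record the instrument response using heavily attenuated scatter with the emission filters out, and fit decays by reconvolution. Keep the PMT voltage fixed, since it changes the timing. A few micromolar POPOP in ethanol should give about 1.3 ns, even when you halve the light.

The spool is your main unknown, so look up its part number. Rare-earth-doped fiber is unsuitable, but a germanium-doped core with a pure silica inner cladding can work. That core fluoresces in the same band as teeth, but mainly as an early burst from the launch end, probably because UV entering it is quickly absorbed. You can therefore separate the two by arrival time.

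For bare fiber, strip, clean and cleave about 3 m, then inspect both ends under your microscope. That length delays the tooth signal about 30 ns past the burst. Align at low power through a 25 to 50 mm silica lens, with the face just beyond focus to avoid damage, filling the inner cladding and putting as little as possible into the core. Start near 0.1 µJ at the tip and compare a saline blank with the dye. Fit only the later pulse that appears with the dye, starting in the valley before it and using an instrument response recorded through the fiber. Fibers vary, so check that the blank is flat in that window and that the burst doesn't saturate the PMT. Subtract any remaining blank and confirm the dye agrees within 0.1 ns.

If the spool is unsuitable or background persists, buy two connectorized, high-OH silica fibers, 200 µm for delivery and 400 µm for collection, and mount them side by side. That is an easier build, with much less background.

Keep teeth moist and ask how they were stored, since bleach and fixatives alter fluorescence. Use a 1 to 2 mm spacer and compare sound and suspect enamel on each tooth, expecting lesions to look dimmer. Believe a lifetime difference once it survives repositioning, matched signal levels and a second day, then confirm the lesions by micro-CT or sectioning.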